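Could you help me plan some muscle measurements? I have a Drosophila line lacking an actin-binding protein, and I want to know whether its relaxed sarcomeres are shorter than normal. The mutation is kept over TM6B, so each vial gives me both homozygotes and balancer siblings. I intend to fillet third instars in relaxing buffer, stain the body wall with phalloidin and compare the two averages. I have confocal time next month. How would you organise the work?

Replace the sibling controls with a background-matched stock, because Tubby on TM6B itself shortens sarcomeres. Then plan around body size. Sarcomeres lengthen with growth even within the third instar, so a small mutant can look defective in a simple average.

1. Choose larvae of similar size and pin them with consistent stretch.
2. Image only VL3, recording sarcomere length and fibre length between attachments.
3. Plot one against the other for each genotype in a pilot. Findings differ between labs, so confirm the relationship in your stocks.
4. Before the main experiment, fix one fibre-length window that both groups occupy, such as 400–500 µm. Dissect spare animals.
5. Average eligible fibres within each larva, compare genotypes and report exclusions.
6. Confirm that the retained fibre lengths are balanced. Fit `sarcomere_length ~ genotype + fibre_length + batch` to the larval means, and test for unequal slopes.

If the mutation itself shortens fibres, matching could conceal its effect, so report the unmatched comparison and body mass too. Measure crawling before claiming a direct role, since reduced contraction can lengthen sarcomeres.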